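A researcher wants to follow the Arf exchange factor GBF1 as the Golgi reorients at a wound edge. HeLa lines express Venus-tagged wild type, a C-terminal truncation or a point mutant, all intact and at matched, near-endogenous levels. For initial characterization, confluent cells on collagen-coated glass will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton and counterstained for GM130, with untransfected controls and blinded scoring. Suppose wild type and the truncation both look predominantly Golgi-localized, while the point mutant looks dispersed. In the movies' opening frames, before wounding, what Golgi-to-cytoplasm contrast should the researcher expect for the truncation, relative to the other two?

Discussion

The movies will report all the fluorescent GBF1 in a living cell, whereas the fixed images report what survives crosslinking, detergent and washing. The forecast depends on whether those populations are alike for each construct.

Overexpression could fill the Golgi binding sites and leave the excess in the cytoplasm, and cleaved Venus could add a diffuse haze, but the fusions are intact and matched at near-endogenous levels. The point mutant could look dispersed because the Golgi itself has fragmented, which the GM130 channel will already show. Wounding cannot explain any difference either, since the opening frames precede it.

Sample preparation is harder to dismiss. GBF1 is a peripheral protein that visits membranes briefly and has a large soluble pool. Paraformaldehyde acts over minutes and may secure molecules on crowded membranes more efficiently than free ones, which Triton then lets escape. Losing cytoplasmic signal inflates contrast. As an illustration, a live ratio of 1.5 becomes 4.5 if the Golgi signal holds while two thirds of the surrounding signal washes out. A weakly binding truncation could therefore earn the same description as wild type, especially because "predominantly Golgi" is a top category that cannot distinguish good recruitment from excellent. Results on this differ between labs, however, and processing can also erase real targeting. Neither blinding nor untransfected controls would expose this.

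The fixed result thus shows that the truncation can reach the Golgi, but leaves open what fraction resides there. Similarly, it supports poorer targeting by the point mutant without measuring the gap.

The researcher should expect modest Golgi enrichment over a substantial cytoplasmic glow, probably above the point mutant and at or below wild type, with a real risk that the truncation looks much closer to the mutant than the slides suggest. I am fairly confident that live contrast will be lower, and much less sure of the spacing between lines. Before fixing the movie settings, take live snapshots of all three at identical exposure and use those ratios as the baseline.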